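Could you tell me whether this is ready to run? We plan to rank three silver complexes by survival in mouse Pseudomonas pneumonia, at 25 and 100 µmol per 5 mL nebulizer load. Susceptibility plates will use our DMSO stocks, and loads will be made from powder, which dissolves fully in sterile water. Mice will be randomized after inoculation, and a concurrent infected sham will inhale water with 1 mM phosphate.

Uneven inoculation is the usual concern, but randomizing afterwards keeps it from systematically favouring any arm.

I paused longer over your use of one vehicle and one sham across several doses. Subtracting a sham removes what a solvent does alone, and leaves behind any change it makes to a drug's action. With water-soluble silver complexes, nebulizing in 10% DMSO appears to wipe out most or all of the high-dose benefit, so even a uniform design can misrank them.

For that to happen, though, the mice have to inhale DMSO. Yours goes only onto the susceptibility plates. Every compound reaches the lung in water, which is where soluble compounds belong, and your sham matches it. There is no second vehicle to control for or compare against. Make up both doses from powder and run the study as written.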